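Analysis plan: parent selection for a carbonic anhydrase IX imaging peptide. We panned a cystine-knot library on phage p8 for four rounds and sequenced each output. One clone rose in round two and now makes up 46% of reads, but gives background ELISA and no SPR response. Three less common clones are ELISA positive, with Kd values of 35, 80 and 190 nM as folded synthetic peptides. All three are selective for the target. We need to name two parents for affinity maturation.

We will rank the confirmed binders by Kd and advance the 35 and 80 nM clones. A dominant clone that fails both assays deserves a provisional place when even the best hits bind at tens of micromolar or worse. In that range, multivalent selection can enrich a good parent whose binding neither assay detects. Our panel already contains selective nanomolar binders, so rescuing the abundant clone is probably unnecessary. We will transfer the two parents to monovalent p3, check their signals, build maturation libraries there and measure several synthetic descendants by SPR.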